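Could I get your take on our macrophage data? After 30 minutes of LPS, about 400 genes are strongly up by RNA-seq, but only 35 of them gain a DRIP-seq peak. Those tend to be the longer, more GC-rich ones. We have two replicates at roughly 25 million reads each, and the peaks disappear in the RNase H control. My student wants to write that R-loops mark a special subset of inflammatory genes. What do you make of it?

I wouldn't write that yet. My best bet is that those 35 are simply the induced genes where DRIP detects hybrids most easily. Long, GC-rich, heavily transcribed genes favour R-loops whatever their function. The RNase H control supports the peaks being real hybrids, but says nothing about a special inflammatory class. DRIP also sees only hybrids that survive DNA extraction, so the other genes could form less stable ones that it misses.

The quickest check is to drop peak calling and plot the DRIP change across all 400 genes, separately for each replicate. If the other 365 also shift upwards, you probably have a continuum cut by a threshold, which is plausible with two replicates at that depth. Check too whether some already had peaks before LPS.

Then compare the 35 with other induced genes matched for length, GC content, GC skew and transcription. Use intronic reads if your libraries allow, since mRNA fold change is a poor measure of transcription rate. Follow up with DRIP-qPCR on about five genes from each group at 0, 15, 30 and 60 minutes, in three independent preparations. If a difference survives matching, check the same genes by crosslinked ChIP of tagged RNase H1 (R-ChIP), which may catch hybrids lost in extraction, though that advantage is uncertain in macrophages. If both assays agree, your student has a case, and RNase H1 overexpression could test whether it matters for induction.

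For now, I'd write: "LPS induced detectable RNase H-sensitive DRIP peaks at 35 of approximately 400 upregulated genes, preferentially at longer, GC-rich loci."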